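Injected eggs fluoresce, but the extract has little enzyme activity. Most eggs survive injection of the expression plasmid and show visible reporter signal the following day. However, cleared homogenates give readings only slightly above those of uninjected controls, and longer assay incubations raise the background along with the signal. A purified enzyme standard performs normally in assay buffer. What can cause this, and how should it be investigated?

The likeliest explanation is that a small amount of enzyme is being masked by egg material. Fluorescence can be obvious from a few mosaic cells, whereas homogenising dilutes their product in yolk, which can inhibit the reaction and add background. A standard in clean buffer does not test for this.

Start by assaying the same amount of purified enzyme in buffer, added to cleared uninjected extract, and added to uninjected eggs before homogenising. Loss in both egg samples indicates interference, loss only in the last indicates a preparation problem, and good recovery in both points to expression or incomplete release from cells.

1. Yolk may inhibit the enzyme or obscure the readout. Activity that improves on dilution, after correcting for the dilution, supports this. Remove the yolk before lysis, unless the fluorescence is mainly there, and avoid the lipid layer after spinning.

2. There may be too little enzyme relative to background. Pool the brightest embryos in a small volume and try harvesting a day or two later. Compare substrate alone with fresh and boiled uninjected extract to distinguish spontaneous substrate breakdown from endogenous activity. The former calls for fresh substrate, and the latter for a more selective substrate, pH or inhibitor. Longer incubation will not solve either.

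3. Enzyme may be lost or inactivated during extraction. Confirm that the eggs are fully broken, and assay the crude homogenate and pellet as well as the supernatant. Work cold with protease inhibitors and a mild detergent such as 0.1% Triton X-100, omitting EDTA if the enzyme needs metal ions.

4. The reporter may be made without active enzyme, particularly if it is expressed separately or the fusion impairs folding. Check the sequence, blot for full-length protein and test the construct in cultured cells. Move the tag or use a 2A construct if necessary.

If these are medaka and expression is limiting, try injecting an ef1αA-driven Ds plasmid (10 ng/µL, with 100 ng/µL Ac mRNA) into the yolk. Homogenise these eggs whole at one day, before activity falls. Somewhat fewer survive, but activity can be about triple that from cytoplasmic injection, possibly through expression in the yolk syncytial layer. β-actin plasmids do not benefit. Confirm the gain for your enzyme by comparing extract activity from both sites.

If the signal remains marginal, immunoprecipitate the enzyme and assay it on washed beads. Injecting mRNA gives more uniform expression, but not necessarily more enzyme.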